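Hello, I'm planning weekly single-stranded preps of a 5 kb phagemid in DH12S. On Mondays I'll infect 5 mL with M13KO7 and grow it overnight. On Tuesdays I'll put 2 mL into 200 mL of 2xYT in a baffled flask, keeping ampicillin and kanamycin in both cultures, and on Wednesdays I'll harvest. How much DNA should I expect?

Losing the helper would be the obvious concern, but your kanamycin selects for it throughout.

What catches my eye is that nearly every cell you harvest from will be many generations removed from the treatment that started production. Inheriting a resistance marker doesn't guarantee inheriting high output, which may dwindle as cells divide, though nobody has established that mechanism. Your Tuesday flask could therefore grow beautifully and give little or no detectable single-stranded DNA.

For DH12S with M13KO7, the number of cells that meet the helper at the outset can set the yield. Subculturing can wipe it out, and a heavier phage dose won't rescue it. Keep Monday's starter uninfected. On Tuesday, grow the whole 200 mL to OD600 0.6, which can give several times the yield of infecting at 0.1, and add 3 × 10¹¹ pfu. Add kanamycin to 75 µg/mL two hours later. Not every lab sees this effect, so in the first week run your version alongside, and compare digested particles from 1 mL of each on a gel.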